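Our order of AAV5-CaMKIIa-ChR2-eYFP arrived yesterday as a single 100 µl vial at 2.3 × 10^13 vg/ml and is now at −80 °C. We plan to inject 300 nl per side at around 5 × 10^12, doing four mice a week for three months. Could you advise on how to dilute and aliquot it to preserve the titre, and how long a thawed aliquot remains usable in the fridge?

Thaw it once on ice, split it undiluted into twenty 5 µl aliquots in low-binding tubes, and return them to −80 °C, since AAV keeps better concentrated.

Each week, thaw one and add 18 µl of cold sterile PBS, ideally containing 0.001% Pluronic F-68 to limit losses to plastic. That gives 23 µl at 5 × 10^12 vg/ml, ample for the 2.4 µl that four mice need plus loading losses. Mix by gentle pipetting and spin briefly. Thirteen weeks leaves seven spares.

Thawed virus is generally fine for a week at 4 °C, but don't refreeze it. If surgeries fall on different days, keep the aliquot concentrated and dilute 1 µl with 3.6 µl each morning.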